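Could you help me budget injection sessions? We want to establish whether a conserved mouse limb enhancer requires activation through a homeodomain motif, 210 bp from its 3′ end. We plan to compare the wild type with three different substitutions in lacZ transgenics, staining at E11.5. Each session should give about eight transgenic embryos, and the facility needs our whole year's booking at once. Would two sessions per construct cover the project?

Before counting sessions, notice that all your tests leave an altered component inside the working whole. If damage there interferes with everything around it, each test inherits that interference, and replication only makes the misleading answer more convincing.

Your three substitutions guard against accidentally creating a binding site, but all might disrupt the same protein complex and so shut down the rest. Although that explanation is inferred, a limb enhancer really can be silenced by several substitutions and still work with the region deleted. You could spend the entire booking calling a dispensable input essential.

I would make the first round five constructs: wild type, two substitutions that destroy the motif without changing spacing, and two nested 3′ truncations past it. At your proposed rate, that is ten sessions. Record expressing embryos out of all transgenics, with pattern and strength.

Reserve a second block in case the truncations stain and the substitutions don't. Use it to invert 50–80 bp around the site, with and without a substitution, at two sets of breakpoints. Those four constructs need eight sessions, and staining from both mutant and unmutated inversions would support local disruption.

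Also hold slots for mutating neighboring sites, alone and with the original substitution, since truncation could remove a real activator together with a repressor. Allow four sessions per neighbor, and run them before dismissing activating input, especially if inversion gives no rescue.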